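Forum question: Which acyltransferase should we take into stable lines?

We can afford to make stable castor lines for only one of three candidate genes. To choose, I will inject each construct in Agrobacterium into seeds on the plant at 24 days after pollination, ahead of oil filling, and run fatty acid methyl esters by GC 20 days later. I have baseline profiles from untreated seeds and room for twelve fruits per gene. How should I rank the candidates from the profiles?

Best answer: A quick ranking from that schedule would reward whichever gene happened to leave you a living seed, if any did. Castor seeds injected at 20–30 days after pollination nearly all abort within 20 days, possibly because the endosperm is still dividing.

Move the injections to about day 40. Oil synthesis is fastest then, and a useful share of seeds survives. By day 50 survival is better, but little synthesis remains for your enzymes to influence.

1. Tag flowers at pollination and find more room. Even with careful injection at day 40, expect to lose 50–60% of fruits. Divide the number needed by the product of the survival fraction and the fraction of survivors expressing. For eight usable fruits, assuming 80% express, inject 8 / (0.4 × 0.8) = 25 per construct. Include an empty-vector group.
2. Open spare fruits to check for well-defined endosperm that is accumulating oil and has not begun drying.
3. Grow AGL1 to an optical density of 0.2, pellet it, and resuspend in an equal volume of MS medium with 30 g/L sucrose and 100 µM acetosyringone.
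4. Push a 0.33 mm needle through the attached fruit's wall into the endosperm. Make a second hole in the seed to release pressure, then deliver about 300 µL.
5. Log abortions periodically, harvest after 20 days, and confirm expression.
6. Rank the genes by the shift in your target fatty acid relative to empty-vector seeds injected at the same age. Oil made beforehand will dilute every shift.

Put each gene's abortion rate beside its rank, because unequal survival can produce a false winner.

The evidence for this timing is limited, and cultivar and temperature shift development. If unsure, try days 35, 40 and 45, follow each for all 20 days, and take the earliest that leaves enough expressing survivors.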